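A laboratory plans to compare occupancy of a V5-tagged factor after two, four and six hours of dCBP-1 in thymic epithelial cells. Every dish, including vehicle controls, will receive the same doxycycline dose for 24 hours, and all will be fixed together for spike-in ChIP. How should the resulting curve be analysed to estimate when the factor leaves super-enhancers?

Throughout this time course, the perturbed cells keep making the molecule being measured. A drug that affects such a supporting step writes its own effect into the curve. Bafilomycin, for example, can erase the stain for senescence from cells that otherwise remain senescent, probably by disrupting the enzyme behind the stain.

The supporting step here is transgene expression, which even brief CBP/p300 degradation can raise, although evidence is confined to one line. Accumulating protein could compensate for weakening binding, making departure look late or absent.

No analysis reliably repairs this. Spike-ins leave abundance uncorrected, and dividing by protein level assumes proportional binding. Before fitting anything, measure nuclear V5 protein by quantitative immunoblot for each treatment duration. Wherever it differs from vehicle, titrate doxycycline separately for that duration until it matches. Collect the time course at those doses, confirm abundance and depletion at every point, and then fit the signal at sites rich in CBP/p300 before induction.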